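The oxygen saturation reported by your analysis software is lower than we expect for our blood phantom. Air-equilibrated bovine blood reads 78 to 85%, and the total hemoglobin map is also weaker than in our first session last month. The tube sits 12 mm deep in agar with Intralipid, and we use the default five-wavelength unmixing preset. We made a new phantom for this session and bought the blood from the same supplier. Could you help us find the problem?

The likeliest cause is that the new phantom changes the light reaching the tube. Air-equilibrated blood should be above about 95% saturated, but unmixing without fluence correction is biased at 12 mm. Water absorbs increasingly above 900 nm, which makes blood look less oxygenated, and extra scattering lengthens the light path and weakens the hemoglobin map. Compare the Intralipid concentration, stock strength and tube depth with last month's.

The quickest test is to image the same blood in the same tubing under just 2 to 3 mm of water. If it reads above 95%, the phantom is responsible. Check the preset, drop any wavelengths above 900 nm, and try something like 700, 750, 800 and 850 nm. Apply fluence correction if available, and analyze the top of the lumen, because blood itself distorts the spectrum deeper in.

If the shallow tube also reads low, suspect the blood. It may be incompletely oxygenated, since stored blood equilibrates slowly and bacteria consume oxygen. Roll a few milliliters in a large air-filled tube for 15 to 20 minutes, check that the pH is near 7.4, and image straight after loading so the cells don't settle. If it stays dark or brownish, methemoglobin is likely, and you need fresh blood. Hematocrit also varies between batches, which could explain the weaker map. A co-oximeter gives saturation, methemoglobin and total hemoglobin in one measurement. Also spin a sample and look for red plasma, since substantial hemolysis can weaken the map even with normal total hemoglobin, though it is unlikely to explain the low saturation.

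If the blood checks out, look at the laser energy. Clean the fiber output, measure pulse energy at each wavelength, and confirm that energy normalization and gain match the first session.

Should the bias persist only at depth, put diluted India ink in the same tube position and divide its photoacoustic spectrum by its measured absorption spectrum. That gives you the relative fluence at each wavelength, which you can divide out of the blood data before unmixing. Repeat it for each new phantom.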